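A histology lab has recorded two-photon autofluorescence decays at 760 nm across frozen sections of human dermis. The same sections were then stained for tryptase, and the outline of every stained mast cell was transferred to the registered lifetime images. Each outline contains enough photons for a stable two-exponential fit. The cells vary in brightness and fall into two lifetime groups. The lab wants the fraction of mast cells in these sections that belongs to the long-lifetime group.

Divide the number of long-lifetime cells by the total number outlined, with no brightness correction. The justification follows from how a cell enters the count.

Suppose the tissue contains L long-lifetime and S short-lifetime cells, included with probabilities p and q. The expected counts are pL and qS, so the observed fraction is approximately

f = pL/(pL + qS).

When cells are found by autofluorescence, p and q depend on brightness. In living dermis at 760 nm, long-lifetime cells are roughly 2.5 times dimmer, opposite to their ranking in unsensitized culture. A threshold can then make p smaller than q and push f down, which is why exposure and detection there must suit the dim group.

Here, the tryptase stain supplies the cell list, and every listed cell can be fitted. Autofluorescence brightness decides neither entry nor retention. Thus p = q, and

f = L/(L + S).

Calculate each cell's amplitude-weighted lifetime, τm = (a1τ1 + a2τ2)/(a1 + a2), separate the two groups using their distribution, and report the plain proportion for each specimen.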